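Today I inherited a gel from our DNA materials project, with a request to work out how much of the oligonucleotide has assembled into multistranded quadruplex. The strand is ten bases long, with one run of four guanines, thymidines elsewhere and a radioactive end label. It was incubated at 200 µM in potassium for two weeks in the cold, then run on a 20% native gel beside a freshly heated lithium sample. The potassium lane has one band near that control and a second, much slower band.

My first question is whether anything made of one strand could account for the slow band. That possibility arises with oligonucleotides carrying four runs of two guanines. They can fold alone into two tetrads, and some loop arrangements migrate behind unfolded DNA, where multimers also run.

This strand has only one guanine run. It cannot supply the four sides of a quadruplex by itself, so there is no looped monomer to confuse with an assembly. Any quadruplex it makes must contain several strands. I can read the slow band in the normal way and get on with measuring it.

1. I will check that the phosphorimager scan is unsaturated, because a clipped band would distort the proportions.

2. I will identify free strand from the lithium lane. A small offset between the two salts is no cause for concern.

3. I will box the free and slow bands in the potassium lane and subtract nearby background from each, scaled to the box area.

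4. I will inspect the well and the space between the bands. Any appreciable signal there gets its own entry, since it could represent aggregates or complexes that came apart during the run.

5. I will divide the counts in the slow band by the total counts in the lane. Signal is proportional to the number of strands, so this directly gives the fraction of strands in that complex. It needs no division by four.

6. I will repeat the calculation for any replicate lanes and give the spread, or state that the value comes from a single lane.

7. I will report the fraction together with strand concentration, potassium concentration, temperature and incubation time. Assembly from separate strands is slow and depends strongly on concentration, so the number belongs to those conditions.

The existing gel is enough to answer the request.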